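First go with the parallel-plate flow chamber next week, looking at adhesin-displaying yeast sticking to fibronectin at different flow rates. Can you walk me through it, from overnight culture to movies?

For a first run, I'd let the cells settle onto fibronectin and then step up the flow, which gives you a whole detachment curve from one movie.

- The day before, start your adhesin strain and an empty-vector control in selective medium, allowing time for induction if needed. Coat dishes or slides that fit the chamber with 10 to 20 µg/mL fibronectin in PBS overnight at 4 °C.
- In the morning, rinse and block with 1% BSA for an hour, keeping the surfaces wet. Include BSA-only surfaces, since some adhesins bind the blocker.
- Wash the cells twice and resuspend at about 3 million per mL in running buffer. PBS usually works, but use HEPES saline with calcium for calcium-dependent adhesins. Handle strains identically and check for clumps. If your adhesin is force-activated, like Als5p, vortexing or even pelleting and gentle resuspension may partly activate it before the flow starts. In that case, grow in buffered medium, dilute and run unspun cells in that medium, and compare with a spun sample before adopting washes.
- Work out the pump settings. Wall shear stress in dyn/cm² is 6μQ/(wh²), with viscosity μ about 0.01 poise, flow Q in mL/s, and channel width and height in cm. Check the gasket thickness carefully because it's squared.
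- Prime the chamber, with the syringe pump withdrawing from the outlet and a three-way valve at the inlet. Draw in cells, stop for ten minutes, then switch to cell-free buffer.
- Focus mid-channel with a 10x or 20x objective and start recording before the flow. Run 0.25, 0.5, 1, 2, 4, 8 and 16 dyn/cm² for a minute each, noting the step times. One frame per second is enough for counting, while rolling needs 10 to 20.

Aim for 100 to 200 cells in view and plot the fraction remaining after each step, scoring clumps separately. Use a fresh surface per run and repeat on three days. If you care more about capture from flow, perfuse cells continuously at 0.1 to 1 dyn/cm² and count new attachments per minute.

Bubbles strip off every cell they touch, so degas the buffer, bring it to running temperature, and rehearse once with buffer alone this week.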